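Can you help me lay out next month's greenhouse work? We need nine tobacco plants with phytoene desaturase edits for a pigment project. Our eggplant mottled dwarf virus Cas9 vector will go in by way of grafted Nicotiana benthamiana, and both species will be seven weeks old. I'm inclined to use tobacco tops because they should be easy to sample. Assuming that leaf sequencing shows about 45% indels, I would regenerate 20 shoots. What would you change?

Make tobacco the rootstock, which gives about three times the leaf editing you would get in tobacco tops. Wedge-graft the N. benthamiana above it, allow seven days to heal, and rub vector-bearing sap onto two scion leaves in insect-proof containment. Sequence and culture young, symptomatic tobacco leaves about four weeks later.

Also double your culture. Edited regenerants appear at around half the leaf frequency, so at 45% your 20 shoots would yield just four or five. Raise at least 40, or 60 for complete knockouts, and adjust after genotyping the first 20–30.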